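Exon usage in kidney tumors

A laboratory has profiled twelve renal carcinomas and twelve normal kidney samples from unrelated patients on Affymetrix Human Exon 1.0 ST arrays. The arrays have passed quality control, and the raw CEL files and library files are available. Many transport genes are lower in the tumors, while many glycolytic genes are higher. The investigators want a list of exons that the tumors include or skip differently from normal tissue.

An exon's signal reflects both splicing and transcript abundance. The splicing index separates them as SI = ΔE − ΔG, where ΔE and ΔG are the tumor-minus-normal differences in log2 exon and gene signal.

The decisive choice is how these signals are summarized. It is tempting to use PLIER for exons and IterPLIER for genes, since IterPLIER selects probes that follow the gene. However, it tends to report larger changes, probably because it favors bright probesets. The subtraction then overshoots, so raised glycolytic genes seem to skip exons and lowered transport genes seem to include them. Neither expression filters nor stricter p-values cure this. Use RMA at both levels, as follows.

1. Run `apt-probeset-summarize -a rma` with core probesets supplied through `-s`. This performs background correction, quantile normalization and median polish of perfect-match probes. Add `-a dabg` with antigenomic background probes.
2. Run RMA again with core meta-probesets supplied through `-m` to obtain gene signals. Both tables are already log2 and need no offset or transformation.
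3. Call an exon present in a group when its detection p-value is below 0.05 in at least six of the twelve samples.
4. Keep uniquely hybridizing exons present in either group, provided their gene has at least half its exons present in each group. Consider removing genes below median expression.
5. Subtract gene from exon signal in each sample, and test these values between groups. Negative SI suggests skipping in tumors.
6. Plot SI against ΔG, and confirm that the correlation is near zero.
7. Count significant skipped and included exons separately for raised and lowered genes. Splits between 30:70 and 70:30 are ordinary, whereas about 90:10, reversing with gene direction, suggests an artifact.

RMA avoids this bias, but it has not been shown to identify individual events more accurately. Candidates therefore require confirmation by RT-PCR.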